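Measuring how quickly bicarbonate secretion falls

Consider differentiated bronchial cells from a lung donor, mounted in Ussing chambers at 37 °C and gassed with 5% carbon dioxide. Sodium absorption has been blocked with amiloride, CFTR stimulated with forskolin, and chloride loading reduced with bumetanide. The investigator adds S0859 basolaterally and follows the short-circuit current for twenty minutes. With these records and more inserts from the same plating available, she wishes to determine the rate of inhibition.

An exponential fitted from the moment of addition assumes a single response, whereas S0859 produces two. A small, temporary increase in current precedes the decline. It persists when CFTR is blocked and is inhibited by CaCCinh-A01, suggesting that calcium-activated chloride channels open briefly. Bumetanide has already removed over half the CFTR current, and the further decline is modest. Even a slight opposing current therefore conceals early inhibition, imitates a delay and biases the time constant.

1. **Characterize the increase.** Treat matched inserts with amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. Note the amplitude, duration and final level for each culture condition. A response indistinguishable from vehicle needs no adjustment.

2. **Try to suppress it.** Establish the minimum apical concentration and preincubation of CaCCinh-A01 that remove it. Because this agent can inhibit CFTR too, verify that cAMP-stimulated current is preserved. Omit it if either test fails.

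3. **Record the decline.** With amiloride, forskolin, bumetanide and any verified blocker present, await a stable current and add S0859. End with CFTRinh-172 to establish zero CFTR current.

4. **Fit the appropriate interval.** Use I(t) = I∞ + A·exp(−t/τ), in which I∞ is the final plateau and A the decaying amplitude. Begin after mixing if suppression succeeded, or otherwise after the duration found in step 1. Subtracting the baseline-corrected control is an alternative only when it returns to baseline. Some preparations, including pig cultures lacking CFTR, show a sustained fall, and subtraction then discards real inhibition. Subtraction is always approximate, since CFTR block shifts the driving force for chloride.

5. **Test the estimate.** The value of τ should withstand a later start and a change of method. When an unsuppressed increase overlaps most of the decline, report plateau inhibition alone.

The resulting τ is apparent, as it includes drug access. The channel assignment rests on limited pharmacology and the procedure is unvalidated for kinetics, so each laboratory needs its own controls.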